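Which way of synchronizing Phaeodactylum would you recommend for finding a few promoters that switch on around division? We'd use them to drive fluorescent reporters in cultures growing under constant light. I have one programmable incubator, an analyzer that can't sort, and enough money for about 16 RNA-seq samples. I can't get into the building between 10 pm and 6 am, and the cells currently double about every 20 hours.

I'd use dark arrest followed by release into constant light. About 24 hours of darkness holds most Phaeodactylum cells in G1 without drugs. Wrap exponential cultures in foil, so you can stagger releases while the incubator stays lit.

Run a pilot first, unwrapping one set at 9 pm and another at 7 am. Sampling both every two hours from 7 am to 9 pm covers 0 to 24 hours. Follow cell counts and DNA content, using ethanol-fixed, RNase-treated cells stained with propidium iodide. Expect G2/M enrichment roughly 8 to 14 hours after release, possibly later at your growth rate. If synchrony is poor, try several days of 12:12 light and dark before the arrest.

Sequence seven times in duplicate: one in G1 about three hours after release, one in S, four across G2/M and division, and one afterward. Spend the last two samples on unsynchronized constant-light cultures to confirm that candidates are expressed there.

The main trap is mistaking a light response for cell cycle regulation, so favor genes that rise and fall with the G2/M fraction, especially mitotic genes such as CYCB1. Clone about 1 kb upstream of five or six, use a fast-maturing, destabilized reporter, and image several independent lines through division under constant light.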